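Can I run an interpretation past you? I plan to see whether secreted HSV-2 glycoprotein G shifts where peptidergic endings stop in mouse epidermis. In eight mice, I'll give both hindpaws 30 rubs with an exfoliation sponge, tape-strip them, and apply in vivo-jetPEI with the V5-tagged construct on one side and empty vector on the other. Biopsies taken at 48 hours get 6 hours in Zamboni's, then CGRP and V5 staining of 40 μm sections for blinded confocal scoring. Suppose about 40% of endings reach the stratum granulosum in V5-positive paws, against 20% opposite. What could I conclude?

Scoring endings by layer relies on an epidermis whose layers are recognisable and comparable, as they are in intact skin. Yours will have been abraded and stripped two days earlier, which could thin the granular layer, provoke thickening beneath it, or damage superficial endings. However, hindpaw plantar skin has a thick cornified layer and a well-developed granular layer, so it should tolerate this fairly well. Both paws also receive the same rubbing, stripping, polymer and DNA exposure. To create a doubling, injury would have to differ substantially and consistently between construct and vector sides across eight mice. That is unlikely, and gross differences in layer thickness would be visible in your sections.

That same thick barrier raises a delivery question, since topical transfection is usually done on thinner, hairy skin and depends on complexes reaching living cells. Here, though, you check expression directly. Provided V5 staining lies in viable epidermis and is absent from the opposite paw, delivery has worked. Patchy expression would tend to dilute the effect, and a secreted protein need not be made in every cell.

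Finally, CGRP staining shows where the peptide is, so more peptide in existing tips, or loss of shorter fibres, could raise the percentage without any growth. Fibre loss alone would require about half of all endings to disappear, which your raw counts would reveal. A change in peptide distribution is harder to exclude, but it mainly limits what you can say about mechanism.

You could reasonably conclude that expressing secreted glycoprotein G shifts CGRP-positive endings towards the surface in this stripped-skin model, roughly doubling the proportion reaching the stratum granulosum at 48 hours, a rise of 20 percentage points. Report endings per length of epidermis alongside that figure. The result would not yet establish axon elongation, an NGF-dependent mechanism, or the same effect during HSV-2 infection.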